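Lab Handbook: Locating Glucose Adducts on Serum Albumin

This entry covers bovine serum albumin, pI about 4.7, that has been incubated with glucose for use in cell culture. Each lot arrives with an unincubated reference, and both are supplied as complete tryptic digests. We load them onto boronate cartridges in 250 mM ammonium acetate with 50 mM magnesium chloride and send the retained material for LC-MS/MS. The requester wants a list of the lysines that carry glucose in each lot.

These data arise when glucose reacts with an amino group and rearranges into an adduct whose hydroxyl groups bind boronate at alkaline pH. The cartridge enriches peptides bearing that adduct, and the spectrometer identifies them individually.

Our loading buffer can cause trouble when an intact acidic protein is quantified by its retained UV area. Salt can then promote binding of unglycated protein, which gets counted as glycated, and the remedy is to drop the magnesium and work near 100 mM ammonium acetate. These samples are digests, however. No intact albumin is loaded, and retention alone never counts as evidence of glycation. Use the standard procedure.

1. Confirm that free glucose was removed before digestion, and desalt if it was not. Free sugar competes for binding sites.
2. Equilibrate the cartridge in the stated buffer at pH 8.0 to 8.5, and bring the digest to the same conditions. Residual acid would prevent capture.
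3. Load equal amounts of the lot and its reference on separate cartridges, so that carryover cannot confuse the comparison.
4. Wash with loading buffer to remove most ordinary peptides. Any that remain will be recognized by their masses.
5. Elute with 100 mM acetic acid, because low pH releases the adducts from boronate.
6. Desalt on C18, since magnesium salts interfere with electrospray.
7. Acquire the spectra and search for a variable addition of 162.053 Da on lysine and the protein's amino terminus. Allow missed cleavages, because trypsin cuts poorly at glycated lysines.
8. Accept a site only when the fragment spectrum supports it, and list the reference's sites alongside. Albumin already carries some glucose when it is isolated from blood.

Report the sites as identifications. Enrichment discards most unmodified peptides, so these runs do not give the percentage of albumin that is glycated.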